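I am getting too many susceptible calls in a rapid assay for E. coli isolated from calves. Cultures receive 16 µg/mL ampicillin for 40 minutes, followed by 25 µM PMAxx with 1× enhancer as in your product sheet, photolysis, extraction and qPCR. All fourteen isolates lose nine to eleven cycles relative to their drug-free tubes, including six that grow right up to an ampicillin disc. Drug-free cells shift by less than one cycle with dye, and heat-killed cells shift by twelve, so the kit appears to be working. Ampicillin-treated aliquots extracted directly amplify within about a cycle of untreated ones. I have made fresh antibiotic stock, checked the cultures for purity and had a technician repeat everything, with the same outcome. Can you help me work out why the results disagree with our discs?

My best bet is the enhancer. After ampicillin exposure it can silence even resistant cells, possibly because sublethal wall stress and enhancer together let dye in. Neither your drug-free nor heat-killed controls would reveal that, so treat these calls as indeterminate.

Run two resistant and two susceptible isolates with and without enhancer, including solvent-only controls, and plate just before staining.

- If omitting enhancer restores only the resistant isolates' signal, leave it out.
- If they plate well but still lose signal, dye alone is entering injured cells. Try 10 µM PMAxx, or wash and allow 20 to 30 minutes of broth recovery.
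- If their counts collapse too, check the ampicillin dilution calculation and solvent.

Your 40 minutes should suffice without enhancer, so try 60 to 120 only if susceptible isolates barely shift. Reset your cutoff against broth microdilution on all fourteen. If separation remains poor, compare growth by dye-free qPCR after two hours.

Include drug-exposed resistant and susceptible controls in every run, and choose dye conditions afresh for each drug, since tetracycline may need the enhancer.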